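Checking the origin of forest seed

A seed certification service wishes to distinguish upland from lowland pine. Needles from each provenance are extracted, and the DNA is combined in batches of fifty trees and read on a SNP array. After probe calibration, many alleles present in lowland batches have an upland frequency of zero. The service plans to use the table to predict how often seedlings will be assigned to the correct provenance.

Those zeros come from mixed DNA, where rare alleles can escape detection. Together with measurement noise, this can inflate Fst and predicted accuracy, even in reserved batches. Measure the inflation by typing some trees both singly and in batches, comparing each version with the same second population. Move zeros and ones inward, initially by 0.025. Replace each frequency f with the first Beta(kf, k(1 − f)) draw nearer the other provenance, reducing k from 200 until panel Fst falls by at least the inflation. Then simulate assignment, treating this lightly tested adjustment as conservative.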